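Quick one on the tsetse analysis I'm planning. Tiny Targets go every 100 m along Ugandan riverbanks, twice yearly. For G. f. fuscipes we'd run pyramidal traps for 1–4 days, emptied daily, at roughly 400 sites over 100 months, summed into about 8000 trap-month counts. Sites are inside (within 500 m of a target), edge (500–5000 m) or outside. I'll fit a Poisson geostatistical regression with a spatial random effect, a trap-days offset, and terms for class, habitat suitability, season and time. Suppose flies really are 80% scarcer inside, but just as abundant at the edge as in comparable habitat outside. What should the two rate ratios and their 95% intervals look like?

The trap-days offset handles unequal effort, so the main question is whether the model allows for all the variation in your counts. Tsetse catches swing with weather, passing hosts, vegetation and trap condition. A spatial random effect absorbs persistent differences between sites, and your season and time terms absorb shared patterns, but neither absorbs a good or bad month at one trap. With about 20 counts per site, the model treats those fluctuations as Poisson noise and credits the data with too much information.

That needn't be extreme to matter. As a rough illustration, a mean catch of five with a negative binomial size parameter of one to two gives 3.5 to 6 times the Poisson variance, so standard errors for within-site comparisons should be about twice as large. The damage is smaller if sites never change class, because the spatial effect then carries much of the uncertainty. Over 100 months, though, any expansion or withdrawal of targets will make those within-site comparisons influential.

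The spatial effect could also absorb some of the target effect, since treated sites cluster along rivers. That could shift the estimates, but it is unlikely to hide a fivefold reduction, particularly with nearby comparison sites or pre-deployment catches.

I'd expect rate ratios near 0.2 inside and near 1 at the edge, but with intervals that are probably too narrow. If the standard errors are half what they should be, a nominal 95% interval covers the truth only about two times in three. You might then see an edge ratio of 0.90 (0.83–0.98) and infer spillover, when the honest interval is about 0.76–1.06. Those numbers are illustrative, and the inside reduction should remain clear either way. Fit a negative binomial or add an observation-level random effect, check for residual temporal correlation within sites, and compare simulated variances and zero counts with your data before quoting the intervals.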